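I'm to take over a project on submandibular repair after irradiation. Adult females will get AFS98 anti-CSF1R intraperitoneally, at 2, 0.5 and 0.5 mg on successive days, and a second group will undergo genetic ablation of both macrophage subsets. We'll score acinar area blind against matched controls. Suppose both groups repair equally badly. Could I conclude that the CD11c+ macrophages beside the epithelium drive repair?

This is an argument by subtraction, and it works only if my two treatments remove different things. Briefly withdrawing a signal can separate populations that both needed it to develop, because their immediate needs may differ. But such selectivity may hold under one set of conditions and vanish under another.

I'd be relying on the antibody to remove CD11c+ cells and leave CD206+ cells. If it removes both, I've done the same experiment twice, and might credit the epithelial subset with the work of those near vessels and nerves.

CD206+ cells can be relatively spared with 0.75–1.4 mg in total intravenously, yet both subsets can fall markedly on our schedule. These are different labs' results, and whether dose, route, sex, timing or gating explains them is untested. I therefore need a few irradiated mice on our regimen, with isotype controls, for absolute subset counts and IBA1/CD163 sections. Only if both readouts show sparing would a shared defect implicate CD11c+ cells. Even then I couldn't exclude a contribution from CD206+ cells, which may survive with altered gene expression.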